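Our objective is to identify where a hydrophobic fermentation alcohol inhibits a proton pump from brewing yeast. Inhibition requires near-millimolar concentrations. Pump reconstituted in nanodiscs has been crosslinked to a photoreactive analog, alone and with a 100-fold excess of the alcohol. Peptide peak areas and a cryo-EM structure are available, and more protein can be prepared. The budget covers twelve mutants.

Protection will raise a site's priority. Unprotected sites will be reported as unresolved, because this weak competitor may fail to displace the analog from a real pocket. We will titrate the analog at 3, 10, 30 and 100 μM and favor early labeling that saturates. Within that group, protected sites will receive mutants first, followed by reproducible unprotected sites with structural or functional backing. Linear responders will rank lowest. Mutations will target pocket linings defined by docking both ligands, searching up to two helical turns from each adduct.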